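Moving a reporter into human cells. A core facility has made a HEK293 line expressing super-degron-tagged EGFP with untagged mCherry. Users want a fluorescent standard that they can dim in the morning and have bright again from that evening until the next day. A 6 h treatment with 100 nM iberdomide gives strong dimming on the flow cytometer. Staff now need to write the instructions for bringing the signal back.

It is customary to keep a dose that depletes well and add thorough washing, but good depletion does not guarantee reversibility. In mouse cells, 0.1–1 μM gives a rise 3 h after washout followed by a fall by 6 h, despite a second wash. About 10 nM depletes nearly as quickly and permits a lasting return to roughly 70%. Human cells can be 10–100 times more sensitive, so even 10 nM may be excessive here.

1. Titrate downward, for example with 0.01, 0.1, 0.3, 1, 3 and 10 nM for 6 h.
2. Rinse every dose into drug-free medium. Wash vehicle wells identically, and leave parallel wells treated.
3. Read before dosing and 0, 3, 6 and 24 h after rinsing.
4. Compute (EGFP − background)/mCherry from geometric means of mCherry-positive cells, as a fraction of vehicle.
5. Specify the smallest dose that dims sufficiently without a decline after 3 h. If the signal declines, reduce the dose before adding washes.

The recovery timings come from mouse lines, so base the instructions on this line's own time course.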